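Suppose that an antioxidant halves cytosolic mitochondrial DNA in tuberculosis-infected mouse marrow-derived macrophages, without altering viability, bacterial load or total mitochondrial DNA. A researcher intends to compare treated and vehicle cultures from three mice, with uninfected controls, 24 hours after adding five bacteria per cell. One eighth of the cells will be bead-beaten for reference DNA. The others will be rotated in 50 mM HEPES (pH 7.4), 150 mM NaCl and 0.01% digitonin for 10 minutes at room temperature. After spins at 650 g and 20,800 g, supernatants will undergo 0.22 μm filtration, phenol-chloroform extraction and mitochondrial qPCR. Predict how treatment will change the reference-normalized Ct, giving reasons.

The main thing to consider is whether digitonin could open mitochondria during extraction. Cytosolic mitochondrial DNA is a small share of the total, so modest leakage could matter. A background equal to the true vehicle signal would turn your twofold difference into about 1.3-fold, or 0.4 cycles. However, digitonin acts preferentially on cholesterol-rich membranes, and the DNA sits behind the very cholesterol-poor inner membrane. Ten minutes at 0.01%, or 100 μg/mL, in roughly isotonic salt is unlikely to release nucleoids, even if some outer membranes are nicked. The 20,800 g spin then removes the mitochondria. A clear rise in infected over uninfected cultures would confirm that background is small.

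Filtration and phenol-chloroform extraction will also lose some DNA, and bead-beating will recover the reference with a different efficiency. These losses would have to differ between treatments to distort the comparison, and there is little reason for that with viability and bacterial load unchanged. Like the one-eighth split, they add a constant offset that cancels.

You should therefore expect treatment to raise the normalized Ct, taken as cytosolic Ct minus reference Ct, by about one cycle in infected cultures. Half as much template needs one more doubling to reach threshold, while the reference stays the same because total mitochondrial DNA and cell survival are unchanged. With near-perfect amplification efficiency, that is a ΔΔCt of about +1, or a relative abundance of about 0.5.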